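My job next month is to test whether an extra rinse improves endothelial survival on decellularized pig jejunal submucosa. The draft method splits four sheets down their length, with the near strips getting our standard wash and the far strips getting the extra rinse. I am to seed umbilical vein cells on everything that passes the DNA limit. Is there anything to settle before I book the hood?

The allocation needs changing. Smooth and wrinkled tissue lie side by side in these sheets, and endothelial cells can survive far better on the smooth part even when both pass the DNA limit. Near versus far could really be smooth versus wrinkled, making a useless rinse look helpful. More pigs would only repeat that bias.

I will remove the serosa, cut along the visible boundary and randomize pieces to both washes within each pig and region. Then I will judge the rinse at day 7, comparing smooth with smooth and wrinkled with wrinkled.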